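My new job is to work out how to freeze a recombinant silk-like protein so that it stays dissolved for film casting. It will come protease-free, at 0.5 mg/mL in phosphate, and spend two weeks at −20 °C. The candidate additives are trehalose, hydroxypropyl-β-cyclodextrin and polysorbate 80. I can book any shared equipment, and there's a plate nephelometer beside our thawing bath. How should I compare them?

Degradation comes to mind first, but the preparation will be free of proteases. The real decision is whether to score the outcome itself or some convenient sign of it. A sign that asks less of the sample than its eventual use does will let failures through. I think of microchannels in water-softening polymer, which look excellent straight off the mold and are much shallower once soaked and bonded.

My equivalent of admiring the molding would be watching thawed samples in the nephelometer and rewarding those whose scattering doesn't increase. Freezing damage would already have happened. An additive that only arrested the growth of large aggregates would score perfectly, and I'd cast films from a depleted solution. For this protein that's just a suspicion, but a spin will settle it.

I won't count a flat trace as recovery, or guess from concentration. Submillimolar additives help some proteins, while one enzyme needs about 75 mM of this cyclodextrin, far beyond what flattens its trace. I'll start trehalose and cyclodextrin at 0.1 mM, going up to 300 and 100 mM respectively, and keep polysorbate around 0.2–0.8 mM. After thawing and ultracentrifuging, I'll read supernatant absorbance against matching blanks, calculate the fraction lost relative to never-frozen protein, and choose a condition where it reaches zero.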